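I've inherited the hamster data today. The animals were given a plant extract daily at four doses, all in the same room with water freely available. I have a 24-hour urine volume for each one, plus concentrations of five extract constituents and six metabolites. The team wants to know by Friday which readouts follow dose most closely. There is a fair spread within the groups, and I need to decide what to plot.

Ordinarily I'd multiply concentration by volume to cancel dilution, but that imports collection error and could worsen most of these fits. With matched housing and a whole day's urine, the spread may owe more to absorption, metabolism or assay recovery. Even my polar metabolites might pick up only a few hundredths of R², or drop.

So concentration is my default. I'll regress both versions on dose, compound by compound, bootstrap hamsters within groups, and accept amount only where the interval shows a convincing R² improvement. My expectations rest on sparse rat evidence, so that check matters.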